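A measurement fed by an incidental trait can make groups seem to differ in the property under study. Merged land cover maps provide one example. Where their sources conflict, each habitat receives a low score, so a species living there appears to avoid habitats that it may happily occupy.

Fine-resolution fluorescence images provide another. When a protein is rare, chance detection dominates its signal and probably weakens its correlation with a membrane marker. Cells with less of it may then appear to put it elsewhere. Map quality and protein abundance have each slipped into a number meant for something else.

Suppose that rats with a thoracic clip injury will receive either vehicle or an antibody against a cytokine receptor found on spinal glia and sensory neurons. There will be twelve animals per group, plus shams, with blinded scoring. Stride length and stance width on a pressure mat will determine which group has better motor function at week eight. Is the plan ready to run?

Gait is the composite number here, and pain can slip into it as map quality and abundance do. The antibody might move sensitivity either way. In mouse cord compression, animals with better motor capacity but greater sensitivity can take shorter, wider steps, probably through guarding. If these rats behave similarly, a sensitising antibody could look harmful, and a merely pain-relieving one restorative. Blinding prevents neither error.

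The plan therefore needs two additions. Measure nociception beside gait at baseline and fortnightly in every group, using tail flick and filaments graded for rats. Then assess motor capacity against shams by swimming, which relieves the paws of weight, and by rotarod. Schedule both at week eight, with no earlier rod training, since that exercise might promote recovery.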